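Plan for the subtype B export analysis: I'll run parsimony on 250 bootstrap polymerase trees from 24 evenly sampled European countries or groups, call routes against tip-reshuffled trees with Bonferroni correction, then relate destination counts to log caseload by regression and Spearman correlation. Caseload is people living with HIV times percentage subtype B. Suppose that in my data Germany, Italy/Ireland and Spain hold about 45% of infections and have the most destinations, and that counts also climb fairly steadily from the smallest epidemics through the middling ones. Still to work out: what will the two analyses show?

A viral lineage registers as an export only if it crosses a border, establishes itself and leaves a sampled descendant. A larger epidemic offers more chances to do so. Along the way, the lineage may pass through an unsampled country, so some routes will be indirect or misassigned. That blurs the counts, but even sampling prevents large epidemics from gaining destinations simply by supplying more tips. Bonferroni correction will also drop weak routes, making the counts conservative.

The main question is whether Germany, Italy/Ireland and Spain could create the correlation alone. Their 45% share would give them considerable leverage on a raw scale, but logarithms compress that lead, and Spearman treats them merely as ranks 22 to 24. If they topped both rankings while the other 21 showed no relationship, the expected coefficient would be roughly 0.33, below the approximately 0.41 needed for significance. Here, however, counts also climb through the small and middling epidemics, so the remaining points carry the trend themselves. Removing the three should weaken it somewhat without abolishing it.

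Both analyses should therefore show a positive association, very probably significant: a rising regression slope against log caseload and a Spearman coefficient well above what the top three alone would produce. A refit without them will illustrate this. The supported reading is that larger subtype B epidemics export to more detectable destinations across the size range, which does not imply more export per infected person.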